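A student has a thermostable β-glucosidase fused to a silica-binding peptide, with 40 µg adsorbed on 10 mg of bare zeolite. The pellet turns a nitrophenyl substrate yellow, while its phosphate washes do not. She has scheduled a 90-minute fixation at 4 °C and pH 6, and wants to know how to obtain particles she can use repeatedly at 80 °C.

Activity on a washed pellet comes from two populations, one held reversibly by peptide (R) and one secured covalently (C). Buffer removes neither, so the assay reads R + C however poorly fixation worked.

Betaine releases R. After three five-minute, room-temperature extractions with 1 M betaine at pH 6, eluate activity E estimates R, and particle activity P estimates C, provided an unfixed control releases its enzyme. The removable share is therefore about E ÷ (E + P). For starting activity S, the gap S − E − P suggests inactivation or restricted diffusion.

Because zeolite lacks amines, C grows only as proteins join into a network. A short, cold exposure to the familiar 0.5% glutaraldehyde can leave around half removable, and even 3% can fall short. Driving E to zero can take about 10%.

Her pellet needs 200 µL, so she should mix 200 × 10 ÷ 25 = 80 µL of 25% stock with 120 µL of buffer, fix, wash and measure E. The dose has limited support, so spare material should go toward finding the lowest concentration that eliminates E while preserving P.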